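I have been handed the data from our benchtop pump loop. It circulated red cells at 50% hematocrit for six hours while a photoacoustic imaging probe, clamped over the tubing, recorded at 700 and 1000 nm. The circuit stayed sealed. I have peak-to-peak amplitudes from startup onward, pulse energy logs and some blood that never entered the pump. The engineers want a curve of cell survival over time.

My first thought is that a sealed loop keeps all its hemoglobin, so the signal should stay level whatever happens to the cells. That reasoning fails for concentrated blood in the near infrared. Breaking a fifth of the cells should cost roughly a fifth of the apparent hemoglobin, possibly because scattering decreases.

So I need startup as my baseline, provided the cells were intact then and the probe never moved. I will correct each amplitude for fluence and gain, then use the two extinction spectra to solve P = εHb·a + εHbO2·b at both wavelengths. Summing a and b gives T at each time. Survival is T divided by its startup value, and multiplying that by 50% gives intact hematocrit.

I cannot assume the slope carries over exactly to this probe or to flowing blood, given how narrowly it has been tested. I will lyse and clarify some reserved blood, blend it back at 0–30%, and image the blends in identical tubing. They will supply my correction curve, and replicates will show whether small early dips mean anything.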